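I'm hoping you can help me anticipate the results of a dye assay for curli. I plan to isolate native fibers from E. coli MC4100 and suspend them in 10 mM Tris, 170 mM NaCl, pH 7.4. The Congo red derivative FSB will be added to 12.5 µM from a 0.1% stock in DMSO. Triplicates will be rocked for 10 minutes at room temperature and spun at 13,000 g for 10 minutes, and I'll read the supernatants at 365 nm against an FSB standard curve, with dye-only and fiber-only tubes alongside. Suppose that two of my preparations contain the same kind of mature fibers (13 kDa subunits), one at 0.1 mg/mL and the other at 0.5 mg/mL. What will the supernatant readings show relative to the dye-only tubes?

Both supernatants should read lower at 365 nm than the dye-only tubes, and the 0.5 mg/mL preparation should read lowest.

FSB binds the amyloid fibers and pellets with them, leaving free dye behind. Your preparations contain roughly 8 and 38 µM subunit against 12.5 µM dye, so the denser one offers five times as many sites. It need not remove five times as much, because depletion levels off as free dye runs low, and the exact fractions depend on affinity and sites per subunit.

Could FSB itself disrupt the fibers? To spoil this comparison, it would have to release a substantial amount of dye-bearing material that no longer pellets. Mature curli withstand even hot SDS and usually need concentrated formic acid to depolymerize, so ten minutes with micromolar dye and roughly 0.5% DMSO will not do that. Subtler rearrangements would still leave bound dye in the pellet.

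Subtract the matching fiber-only reading, convert to free FSB with your curve, and take the difference from the dye-only tubes as the amount bound.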